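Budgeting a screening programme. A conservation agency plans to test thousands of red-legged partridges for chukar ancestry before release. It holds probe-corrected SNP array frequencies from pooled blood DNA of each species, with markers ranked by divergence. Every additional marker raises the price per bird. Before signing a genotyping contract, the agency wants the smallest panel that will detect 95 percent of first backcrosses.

Panel size depends on the divergence assumed in simulation. Pool measurements can overstate it, through noise and probably through overlooked rare alleles, so using them directly risks buying too few markers. Validation on further pools carries the same error.

First budget for typing some birds both singly and pooled, preferably outside the calibration set. For each candidate panel, subtract individual-based Fst from pool-based Fst, keeping the comparison population constant.

Next, build cautious parental frequencies. Substitute 0.025 for zero and 0.975 for one, tuning these to the alleles the pools overlooked. In both species, replace each frequency f with the first Beta(kf, k(1 − f)) draw lying nearer the other species' value. Start at k = 200 and decrease it until the reduction in Fst at least matches the measured difference.

Simulate backcrosses at each panel size and cost the smallest that still reaches 95 percent, including in populations unused for ranking. Because this safeguard rests on simulations alone, check birds of known ancestry before committing if possible.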